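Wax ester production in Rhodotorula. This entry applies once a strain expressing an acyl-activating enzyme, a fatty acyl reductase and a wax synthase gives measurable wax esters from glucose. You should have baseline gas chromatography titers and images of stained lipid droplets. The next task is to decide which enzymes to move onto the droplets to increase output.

1. Anchor one enzyme per strain. Anchored proteins seem to compete for space, so moving the whole pathway can sacrifice much of a single fusion's benefit.
2. Start with the enzyme handling the most hydrophobic substrate, here probably wax synthase, because fatty alcohols partition into oil.
3. Compare inward and outward orientations, because substrate access differs. Facing inward may cut this enzyme off from acyl-CoA.
4. Pair only individually beneficial fusions, so that losses can be interpreted.
5. Run every pairing beside the best single fusion. Evidence for a penalty is mixed, and your pathway may escape it.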